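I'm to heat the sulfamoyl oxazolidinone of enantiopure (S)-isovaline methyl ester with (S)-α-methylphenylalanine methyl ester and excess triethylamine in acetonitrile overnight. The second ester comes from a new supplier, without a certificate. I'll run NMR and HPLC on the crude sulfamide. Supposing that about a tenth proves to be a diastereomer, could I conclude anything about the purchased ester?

My first thought is that the procedure might manufacture what I'd be blaming on the bottle, since active reagents don't always stop at their assigned task. Sequencing libraries can acquire convincing false tags, possibly because the copying enzyme also works on its own primer. Closer to home, this very coupling can turn pure aspartate and glutamate esters into diastereomers with doubled NMR signals, probably because hot base removes and returns their α-hydrogens.

That requires a hydrogen on the stereocentre. Each of mine carries nitrogen, an ester, a methyl and another carbon substituent, so there is none to remove. Both configurations will come through as supplied.

Since the isovaline is pure, the diastereomer would mean that the purchased ester contains some R enantiomer. I'll run the usual heated coupling and, if that result appears, take it up with the supplier.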